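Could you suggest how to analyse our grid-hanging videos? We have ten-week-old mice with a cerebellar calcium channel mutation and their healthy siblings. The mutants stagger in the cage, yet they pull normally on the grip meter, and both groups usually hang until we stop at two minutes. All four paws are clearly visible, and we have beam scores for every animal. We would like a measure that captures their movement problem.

Have someone blind to genotype count moments when the hindpaws let go while the forepaws hold, and provisionally treat more as better. Healthy climbers do this, whereas strong ataxic mice tend to stay attached, so calling it grip failure could make the siblings look worse. Log missed grasps and falls separately. Also count and time pauses, starting with a 1 s minimum, and expect more in mutants. The evidence is narrow, so correlate releases with beam scores within each genotype, and reconsider if they accompany poor crossings or early falls.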